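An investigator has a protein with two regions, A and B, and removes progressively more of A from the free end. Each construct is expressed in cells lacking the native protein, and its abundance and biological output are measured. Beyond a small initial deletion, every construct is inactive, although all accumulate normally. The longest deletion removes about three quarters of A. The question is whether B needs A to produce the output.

A cut at position x both removes sequence and leaves a remnant. As a simple model, write activity at equal abundance as F(x) = C(x) × R(x). Here C is the activity the retained sequence could supply, and R, between 0 and 1, is the fraction surviving any misfolding, mislocalization or inhibition caused by the remnant.

Let A end at position b. Then A is required if C(b) = 0.

For cuts inside A, observing F = 0 means that either C or R is zero. An immunoblot measures neither. Additional internal cuts cannot settle the matter, because R may be zero for all of them.

At b there is no remnant, so R = 1 and F(b) = C(b). Activity can therefore rise as the deletion lengthens, and B must be tested alone.

Because b is uncertain, try several nearby endpoints. Calculate 100 × (construct − null) / (wild type − null), and confirm recovery in independent isolates. Activity above the null makes A dispensable in that assay. Consistent failure supports a requirement, particularly if B accumulates and demonstrably folds.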